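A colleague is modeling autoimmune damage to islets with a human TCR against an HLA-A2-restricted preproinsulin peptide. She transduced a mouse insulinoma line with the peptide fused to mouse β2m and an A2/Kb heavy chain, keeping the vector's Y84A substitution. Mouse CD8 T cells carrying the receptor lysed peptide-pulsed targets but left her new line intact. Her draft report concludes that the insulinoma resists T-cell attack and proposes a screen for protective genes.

**Review:** Resistance has not been shown, because the T cells may never have recognized this line. An A2/Kb single-chain trimer with mouse β2m and Y84A can fail to trigger even a proven receptor. Moving to a Y84C disulfide trap while keeping mouse β2m can fail just as completely.

The most useful next step is to replace the construct. From the N-terminus, it should contain the human β2m leader, the preproinsulin epitope immediately after it, 15 residues of glycine-serine linker with no cysteine, mature human β2m, 20 more residues of glycine-serine linker, and the chimeric heavy chain with its membrane anchor. Position 84 should remain tyrosine, and histidine 74 should become leucine, both in mature numbering. She also needs a twin carrying an unrelated epitope.

Before any screen, she should work through these checks:

1. Pulse insulinoma cells expressing untethered A2/Kb, pretreating with IFN-γ if HLA is low. If they die, both the receptor and the killing pathway work in this cell type.
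2. Stain the rebuilt lines for surface human β2m.
3. Measure lysis and cytokine release against both, including neat supernatant so that a faint response is not diluted away.
4. If neither responds, change the β2m species and groove residues independently, and keep whichever version gives specific activation.
5. Run a TCR that barely binds, since abundant tethered antigen can exaggerate weak reactivity, to a degree that depends on the line.
6. Before any graft experiments, compare engineered and parental growth in compatible A2/Kb transgenic hosts. Human β2m does not necessarily provoke rejection.

The replacement is the best-supported option, but it rests on one epitope and one TCR family. Whether human β2m, Y84 or H74L makes the difference is unresolved, so her peptide needs its own validation. Even clear killing would say nothing about how beta cells process preproinsulin.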